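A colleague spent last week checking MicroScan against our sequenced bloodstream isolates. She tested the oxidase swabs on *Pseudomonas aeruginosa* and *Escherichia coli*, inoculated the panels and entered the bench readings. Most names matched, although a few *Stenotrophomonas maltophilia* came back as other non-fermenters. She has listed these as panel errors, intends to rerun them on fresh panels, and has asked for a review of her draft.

The draft blames the panels too early. She should first look at the oxidase entries for the mismatches. Certain products give positives with *S. maltophilia* while behaving perfectly on both controls, and one such entry can change the species. Fresh panels with the same swabs could simply reproduce the error.

She needs another manufacturer's product, tested alongside her swabs on the controls and preferably ten or more confirmed *S. maltophilia* outside the bloodstream set. Each pair of tests should use one overnight blood agar culture and the specified reading times. The product that reads this species negative and still detects positive controls should be designated to settle conflicts before retesting begins.

She can then retest the mismatches and recalculate their biotypes, leaving the wells untouched. A correct name at 85% probability or above points to the oxidase step. Positives on both products must stay, and sequencing must never dictate an entry.

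The revision should give products, lots and accuracy before and after, with oxidase and panel errors separated. Little evidence exists on this effect, so her own disagreement rate belongs there too.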